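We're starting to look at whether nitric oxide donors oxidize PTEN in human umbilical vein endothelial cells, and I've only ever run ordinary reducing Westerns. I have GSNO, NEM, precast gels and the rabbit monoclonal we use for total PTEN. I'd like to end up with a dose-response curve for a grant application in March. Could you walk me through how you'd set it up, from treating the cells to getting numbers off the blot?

I'd trap the thiols with NEM, run nonreducing gels and measure loss of reduced PTEN. Disulfide-oxidized PTEN migrates just below it, but some monoclonals may miss CysNO-oxidized PTEN, making the usual oxidized/total ratio read low. GSNO may do likewise or mainly cause S-nitrosylation, which gives no shift, so pilot first.

1. Treat confluent, early-passage HUVECs in six-well plates with 0, 10, 30, 100, 300 and 1,000 µM fresh, light-protected GSNO in serum-free medium. Start with 30 minutes, and include 0.5 mM peroxide for 10 minutes as a positive control.
2. Rinse with cold PBS containing NEM, then lyse in pH 7 buffer with 1% NP-40, protease inhibitors and 40 mM fresh NEM. Add SDS to 1% and leave for 30 minutes at room temperature.
3. Desalt, split and incubate with vehicle, 20 mM DTT or 20 mM ascorbate (30 minutes, 25 °C, dark). Quench with nonreducing sample buffer containing 100 mM maleimide.
4. Run 20 µg on a 10% gel without running buffer antioxidant. From unsaturated images, divide the reduced band by total protein stain, calling the vehicle value R.
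5. Plot 100 × (1 − R_dose/R_untreated) against log dose for at least three independent experiments.

DTT should restore every dose to the same level. Recovery with DTT alone supports a disulfide, provided your ascorbate works on a known S-nitrosothiol. If both bands sum to the DTT signal throughout, the usual ratio is fine.

If only peroxide changes PTEN, try CysNO, which enters cells more readily, and measure S-nitrosylation by biotin switch with a no-ascorbate control.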